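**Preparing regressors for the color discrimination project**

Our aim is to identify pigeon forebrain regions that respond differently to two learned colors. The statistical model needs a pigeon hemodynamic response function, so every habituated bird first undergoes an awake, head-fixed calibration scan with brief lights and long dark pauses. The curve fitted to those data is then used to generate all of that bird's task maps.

1. Remove water the night before calibration, with ethical approval, and replace it afterward. Unmotivated pigeons doze, and a poorly estimated curve compromises every later map.
2. Accompany each light with a free 0.2 ml sip to sustain attention. The benefit is unmeasured, so watch for fading across runs.
3. Fasten the head rigidly, sparing the lower jaw, because drinking then hardly disturbs the images.
4. Record jaw activity and fit only the primary visual entopallium. This limits reward contamination without sacrificing wakefulness, although the curve still describes light and water together.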